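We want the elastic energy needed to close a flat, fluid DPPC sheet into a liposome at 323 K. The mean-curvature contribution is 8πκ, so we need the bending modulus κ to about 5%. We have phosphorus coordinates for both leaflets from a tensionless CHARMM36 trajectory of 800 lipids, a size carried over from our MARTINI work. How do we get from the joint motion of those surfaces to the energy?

Write the leaflet heights as h± = m ± u, a shared undulation plus or minus a thickness fluctuation. Their Fourier cross-spectrum is then C = Re⟨h₊h₋*⟩ = ⟨|m|²⟩ − ⟨|u|²⟩.

For long waves, shared motion dominates, and equipartition gives L²C/kT = 1/(κq⁴) + 1/(κθq²), where L is the box side and κθ the tilt modulus. Correlation fades toward a decoupling wavevector qd, giving approximately

L²q⁴C/kT = (1/κ + q²/κθ)[1 − (q/qd)⁴].

All three parameters must be fitted, which takes at least four distinct nonzero magnitudes below 0.9qd. Periodicity permits only 2π/L times 1, √2, 2, √5 and so on. Your 16 nm box therefore offers roughly 0.40, 0.56, 0.79 and 0.89 nm⁻¹. All four qualify with MARTINI's qd of 1.1 nm⁻¹, but only two with CHARMM36's 0.82. Extending this trajectory cannot determine the energy.

Rebuild with about 1,800 lipids and allow microsecond-scale sampling. That size is only lightly tested, so recount with your fitted qd. Estimate κ's error from equal-magnitude modes and changes of fitting range, then multiply both κ and its error by 8π.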